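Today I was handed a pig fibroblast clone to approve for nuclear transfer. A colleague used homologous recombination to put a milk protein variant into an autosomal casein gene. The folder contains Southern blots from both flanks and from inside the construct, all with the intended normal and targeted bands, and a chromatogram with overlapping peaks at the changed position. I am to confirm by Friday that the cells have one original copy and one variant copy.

I notice that nothing here counts copies. A tandem duplication outspanning these fragments could leave an original copy next to the variant, and I would credit its band and peak to the untouched chromosome.

Breeding homozygous pigs to see the original sequence disappear would take too long, so I will run digital PCR on sequence both versions share. I need 2 × (clone target/reference) ÷ (parental target/reference). If I get two, replacement is supported. If I get three, I will hold the clone for genome sequencing. I won't sign before then.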